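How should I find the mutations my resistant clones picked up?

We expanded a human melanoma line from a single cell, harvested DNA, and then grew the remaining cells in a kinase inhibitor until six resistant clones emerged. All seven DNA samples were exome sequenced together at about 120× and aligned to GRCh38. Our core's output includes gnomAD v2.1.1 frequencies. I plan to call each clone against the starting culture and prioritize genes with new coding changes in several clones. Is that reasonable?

Yes, that is the right comparison. The gnomAD release becomes a concern when population frequencies have to stand in for a matched reference, as with unpaired tumor samples. Common inherited alleles can be absent from an older release and get mistaken for recurring mutations, so those analyses need current exome, genome and local resources together.

You sequenced the starting culture. It carries the line's inherited variants and the mutations it had before treatment, so your comparison removes both regardless of what gnomAD contains. Updating that column would not change which variants are new.

Run a paired caller with each resistant clone as the tumor and the starting culture as the normal, and apply the usual quality filters. Check that each candidate site is well covered in the starting sample and lacks convincing support for the alternate allele there. Then rank genes by independent hits, remembering that clones with an identical change may be siblings. Confirm the best candidates by targeted sequencing, and test whether they actually alter drug sensitivity.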